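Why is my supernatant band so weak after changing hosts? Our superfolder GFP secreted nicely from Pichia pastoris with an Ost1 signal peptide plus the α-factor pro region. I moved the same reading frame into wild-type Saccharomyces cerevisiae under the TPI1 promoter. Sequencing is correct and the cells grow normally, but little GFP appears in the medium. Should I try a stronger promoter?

First delete the pro region, Kex2 site and spacer, leaving Ost1 cleavable. Your hybrid speeds endoplasmic reticulum export and suits Pichia, but in S. cerevisiae it yields less than Ost1 alone and loses more to the vacuole through Vps10. Extra transcription leaves that route open. The pro region principally rescues this GFP's posttranslational translocation, and Ost1 is already cotranslational.

Reports are mixed, so confirm by immunoblotting cells and medium from both versions. With other cargo, even fluorescent cargo, test Ost1 alone, the hybrid and the intact α-factor leader for both output and cleavage.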